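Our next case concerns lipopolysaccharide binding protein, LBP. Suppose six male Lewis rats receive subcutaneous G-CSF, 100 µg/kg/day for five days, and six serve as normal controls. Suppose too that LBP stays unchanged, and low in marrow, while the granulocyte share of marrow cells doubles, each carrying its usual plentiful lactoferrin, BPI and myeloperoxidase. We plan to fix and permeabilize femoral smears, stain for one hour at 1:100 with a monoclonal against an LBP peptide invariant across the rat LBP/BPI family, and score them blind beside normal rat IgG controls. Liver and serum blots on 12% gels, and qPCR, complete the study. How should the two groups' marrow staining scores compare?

Over five days of G-CSF, the marrow fills with developing granulocytes that pack BPI into their primary granules. Fixation holds that protein in place, and permeabilization lets the antibody reach it. During the hour of staining, the antibody encounters very little LBP and abundant BPI carrying the same peptide, since the chosen sequence is invariant across the family.

Cross-reaction is therefore expected. To leave the scores unaffected, the epitope would have to be almost entirely masked in fixed BPI, which there is no reason to assume. Normal IgG cannot expose the problem, because this is specific binding through the antigen-binding site. Myeloperoxidase could add colour if peroxidase detection is used without adequate quenching, but that would also appear in the IgG controls.

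The G-CSF group should score higher, with roughly twice the proportion of positive cells and similar intensity per granulocyte, even though LBP is unchanged. The increase would reflect BPI and altered marrow composition. Liver and serum blots would not validate the marrow stain, particularly as the two proteins run close together, at roughly 55 to 60 kDa. Measuring marrow LBP requires an antibody to an LBP-unique epitope, shown not to bind rat BPI, supported by LBP-specific qPCR on marrow.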